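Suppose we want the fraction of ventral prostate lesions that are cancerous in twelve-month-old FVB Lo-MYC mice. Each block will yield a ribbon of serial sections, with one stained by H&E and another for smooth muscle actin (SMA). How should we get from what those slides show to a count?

SMA staining shows muscle, whereas invasion means epithelium entering stroma. These can diverge: Lo-MYC cribriform prostatic intraepithelial neoplasia often loses nearly all SMA while retaining some basal cells. Counting sheathless glands therefore risks inflating cancer, so demand stromal extension.

Next, keratin 5 or p63 reveals basal cells. Whether their survival beside a complete SMA gap excludes early invasion is unresolved. Two tallies accommodate either answer, without guaranteeing greater accuracy. Count buds entering stroma as apparent microinvasion and infiltrating glands without basal cells, verified deeper, as unequivocal carcinoma. Divide each by total lesions.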